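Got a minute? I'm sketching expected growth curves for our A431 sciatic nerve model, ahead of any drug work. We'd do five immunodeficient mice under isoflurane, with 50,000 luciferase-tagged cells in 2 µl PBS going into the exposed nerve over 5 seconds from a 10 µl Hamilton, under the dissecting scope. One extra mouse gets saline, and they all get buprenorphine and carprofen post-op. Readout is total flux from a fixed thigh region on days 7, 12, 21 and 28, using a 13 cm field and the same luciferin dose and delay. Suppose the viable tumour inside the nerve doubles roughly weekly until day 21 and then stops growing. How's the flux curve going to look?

Firefly luciferase needs ATP and oxygen, so the light comes from living tumour cells. With the same luciferin dose, delay, field and region, flux should be roughly proportional to viable burden. Each session reports what's there that day, so a tumour that stops growing but stays alive keeps giving about the same signal.

The thing I'd weigh is whether tissue absorption or poor oxygen supply could bend the curve as the tumour enlarges. But you're starting with 50,000 cells and supposing only a fourfold increase over the imaging period. That's a small lesion at nearly constant depth, so the overlying muscle should absorb about the same fraction each time, and a large hypoxic core is unlikely. Neither should change the shape much.

Absolute flux will vary with engraftment and leg position, so normalise each mouse to its own day 7 value. The saline mouse should stay at background throughout. Remember that your intervals are uneven: day 12 is five-sevenths of a doubling after day 7, while day 21 is two full doublings after it.

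I'd sketch about 1 on day 7, 1.6 on day 12, 4 on day 21 and still 4 on day 28. On a log axis, that's a straight climb to day 21 followed by a flat plateau.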